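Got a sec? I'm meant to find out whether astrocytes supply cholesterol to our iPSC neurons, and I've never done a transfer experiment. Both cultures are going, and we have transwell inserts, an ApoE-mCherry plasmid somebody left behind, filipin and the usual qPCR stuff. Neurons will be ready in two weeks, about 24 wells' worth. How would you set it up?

I'd load the astrocytes with labeled cholesterol, wash them, and look for it in the neurons. Order BODIPY-cholesterol (TopFluor) now, since ApoE-mCherry only follows the carrier, and filipin can't tell you where cholesterol came from.

Seed astrocytes on 0.4 µm inserts and load them overnight, away from the neurons, with about 1 to 2 µM label. Wash three times, rest them for two hours in fresh medium, and rinse again. Then move them over the neurons in serum-free medium, since serum lipoproteins compete. Image live at 24 and 48 hours with fixed settings, ideally through glass, and measure mean cell body fluorescence per well.

I'd run six groups of four wells. The first three get labeled astrocytes, unlabeled astrocytes for background, and cell-free inserts loaded and washed identically, because the label sticks to plastic and leaches out. Two more get conditioned medium from labeled astrocytes, either ApoE-immunodepleted or treated with control IgG, to test the carrier. The last is neurons alone. After imaging, compare these with the unlabeled coculture by qPCR for HMGCR, HMGCS1 and LDLR, which should fall if neurons are receiving a meaningful supply.

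Use the next two weeks to rehearse on astrocytes alone. Check that they load evenly, tolerate neuronal medium, and release fluorescence that reaches the lower chamber. If little crosses, try 1 µm pores or use conditioned medium throughout, spun to remove debris. Keep filipin for spare fixed cells, as it bleaches very quickly.

Neuronal signal clearly above the cell-free control supports transfer, and you'll want to repeat that across three differentiations. The dye does alter cholesterol's behavior, so confirm with deuterated cholesterol if you can get LC-MS time. To show that astrocytes made the cholesterol themselves, prelabel them with carbon-13 acetate for several days instead.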